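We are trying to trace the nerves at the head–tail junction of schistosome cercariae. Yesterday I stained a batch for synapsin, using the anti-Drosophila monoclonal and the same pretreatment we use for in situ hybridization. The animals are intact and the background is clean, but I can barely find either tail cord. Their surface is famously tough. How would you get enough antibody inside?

The customary fix is more Proteinase K, but that enzyme undermines synapsin labeling, probably by removing the binding site. In situ pretreatments usually include it, so your antibody may already be getting in and finding little to bind. Start over with newly shed animals and skip all protease. Hold them in 4% formaldehyde for 2 hours, rinse, and treat with 1% SDS in PBS for 20 minutes before rinsing and blocking. This advice rests on qualitative observations, so run your old pretreatment alongside and compare the tail cords directly.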